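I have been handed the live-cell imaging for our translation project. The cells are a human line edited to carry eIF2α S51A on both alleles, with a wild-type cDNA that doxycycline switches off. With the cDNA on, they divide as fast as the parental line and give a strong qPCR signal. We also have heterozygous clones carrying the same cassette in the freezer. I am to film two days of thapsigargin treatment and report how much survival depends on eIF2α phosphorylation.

I could just film with and without doxycycline, but that assumes the cDNA makes these cells wild type. Normal division only tells me that they cope at rest. S51A protein is still present, and all that mRNA may add little phosphorylatable protein. If both conditions are deficient, I will report too small an effect.

So I need to thaw the heterozygotes. Their endogenous wild-type allele makes them my reference when grown without doxycycline. I will run both genotypes with the cassette on and off, keeping the rescued homozygotes as their own group.

I will also blot total eIF2α against cells lacking the cassette. For a fold change R, the wild-type fraction is about (R − 1)/R, so anything below twofold implies less than half. That presumes constant mutant protein and is no proven cutoff, so I need phosphorylation and CHOP measurements too.

My pilot must last both days, since death may only be postponed. I will take lysates before the frailest cultures detach. The rescued cells count as controls only if signaling, damage and survival match the heterozygotes.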